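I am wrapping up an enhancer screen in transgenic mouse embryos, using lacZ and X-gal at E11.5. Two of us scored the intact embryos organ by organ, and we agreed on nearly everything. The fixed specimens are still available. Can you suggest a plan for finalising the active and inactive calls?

Hold back the liver negatives until you have sections. Two scorers can confidently miss the same liver stain, probably because the organ's natural colour and its position under the heart disguise it.

Begin with enhancers that are heart-positive or accessible in fetal liver, including those you agreed on. Embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene because it can remove the X-gal product. Cut 5 µm sections through both organs, confirm that known staining survived, and seek blue liver cells on at least two sections. Record uncut negatives as "not detected in whole mount".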